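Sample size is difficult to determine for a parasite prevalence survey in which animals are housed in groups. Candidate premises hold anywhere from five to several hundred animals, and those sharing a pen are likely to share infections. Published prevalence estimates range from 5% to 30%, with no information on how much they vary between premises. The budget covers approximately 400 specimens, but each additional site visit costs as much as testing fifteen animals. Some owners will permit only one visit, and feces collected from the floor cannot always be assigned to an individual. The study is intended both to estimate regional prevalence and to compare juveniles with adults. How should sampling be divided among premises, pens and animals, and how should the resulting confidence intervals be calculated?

Favor more premises, visited once, with about ten animals each, which suits an assumed within-premises correlation of 0.1 to 0.2. That means 16 premises if visits come from the same budget, or 40 if funded separately. At 20% prevalence, expect roughly ±10 or ±6 percentage points, respectively.

Select premises randomly within size strata, sampling everyone at small ones. Elsewhere, randomly choose five juveniles and five adults across several pens. Prefer rectal or freshly observed samples, and analyze unassignable feces separately at pen level.

Weight by inverse selection probability and calculate logit intervals with premises as clusters and degrees of freedom equal to premises minus strata, using svyciprop in R's survey package. Compare ages by logistic regression with premises and pen random effects, expecting to detect only large differences.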